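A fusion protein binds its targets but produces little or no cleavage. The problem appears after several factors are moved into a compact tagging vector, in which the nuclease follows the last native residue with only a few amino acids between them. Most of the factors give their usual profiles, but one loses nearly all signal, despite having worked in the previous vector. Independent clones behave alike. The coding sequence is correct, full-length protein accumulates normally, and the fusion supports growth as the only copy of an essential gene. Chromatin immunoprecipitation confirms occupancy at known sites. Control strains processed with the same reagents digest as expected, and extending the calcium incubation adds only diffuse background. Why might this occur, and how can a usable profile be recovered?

The short linker is the most likely cause. The factor still binds, but MNase is probably held where it cannot reach DNA, or is obstructed by the factor or a partner. The other proteins may tolerate the vector because their termini lie near DNA or their own flexible tails act as linkers, whereas this one may end in a folded domain held away from DNA or have its terminus buried in a complex. Longer digestion cannot correct that geometry, so it only adds background.

1. Restore the previous linker in the new vector, or use the established yeast linker of about 33 residues including triple FLAG. Include any epitope tags and cloning residues that used to lie between the factor and MNase, since they also provided spacing. You are unlikely to lose resolution, as a shorter linker does not reliably tighten cuts.
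2. Compare the old, compact and extended constructs side by side, sampling at 0, 30 seconds, 1 minute, 2 minutes and 5 minutes after calcium addition. Use qPCR across two known sites and an unbound region before making libraries. Recovery with the linker alone confirms that it was responsible, though its composition may matter as well as its length.
3. If cutting stays weak, move MNase to the amino terminus with a long linker and recheck growth, or tag another subunit of the complex. Either can change where cuts fall around the motif.

If you need the profile soon, simply use the previous construct with a matched free MNase control, as there is no need for every factor to share a linker. CUT&RUN against the existing tag is another option that requires no cloning.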